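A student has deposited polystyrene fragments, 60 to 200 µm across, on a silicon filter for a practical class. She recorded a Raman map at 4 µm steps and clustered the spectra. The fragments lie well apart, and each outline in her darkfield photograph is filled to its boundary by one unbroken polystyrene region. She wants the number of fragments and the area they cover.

Each pixel represents 4 × 4 = 16 µm², so true area is approximately 16 µm² × (assigned pixels + missed particle pixels). In fast maps, the second term can dominate because weak spectra, especially at rims, go unassigned. One would then count and size optically, identifying each fragment with a longer central spectrum.

That loss varies between laboratories, so check for it against a photograph. Here every outline is already filled, making the second term negligible. She should count the connected regions as usual and multiply their total pixels by 16 µm².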